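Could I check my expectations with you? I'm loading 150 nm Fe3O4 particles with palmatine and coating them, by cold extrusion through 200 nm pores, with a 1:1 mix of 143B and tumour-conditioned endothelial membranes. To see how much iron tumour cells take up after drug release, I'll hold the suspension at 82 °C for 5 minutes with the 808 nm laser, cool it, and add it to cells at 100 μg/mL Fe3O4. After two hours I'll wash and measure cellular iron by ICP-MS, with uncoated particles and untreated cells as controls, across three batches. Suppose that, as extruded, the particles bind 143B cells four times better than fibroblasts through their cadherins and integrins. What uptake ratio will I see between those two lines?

The fourfold preference belongs to the particles as extruded, and it depends on folded cadherins and integrins. So I first need to ask whether those are still working when the particles reach the cells.

Most mammalian proteins unfold somewhere around 45–70 °C. Five minutes at 82 °C is well beyond that, and proteins crowded in a membrane tend to aggregate once unfolded, so cooling won't restore them. The whole suspension reaches that temperature, which leaves no spared fraction. The magnetite will survive, and lipid may stay attached, but the specific binding should be largely gone. The proteins could even look present on a gel while being useless for adhesion.

ICP-MS will still find plenty of iron. At 100 μg/mL, particles will settle, stick and be endocytosed nonspecifically, especially if heating has clumped them. The two lines may differ in that background uptake, so the ratio needn't be exactly one, and your uncoated particles give the best guide to it.

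To measure targeting, add unheated coated particles from each batch, compare size before and after heating, and normalise iron to cell number. To mimic treatment, let the cells take up intact particles, wash, and irradiate afterwards, measuring uptake in parallel unirradiated wells.

With the protocol as written, I'd expect the fourfold advantage to mostly disappear, leaving a ratio near that of uncoated particles, roughly 1:1 if the two lines take those up equally.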